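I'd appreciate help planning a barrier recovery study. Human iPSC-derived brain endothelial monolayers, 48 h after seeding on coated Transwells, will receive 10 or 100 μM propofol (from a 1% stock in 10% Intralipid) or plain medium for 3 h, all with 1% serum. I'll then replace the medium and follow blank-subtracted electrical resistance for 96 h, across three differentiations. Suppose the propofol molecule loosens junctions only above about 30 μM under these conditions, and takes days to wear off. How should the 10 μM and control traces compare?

At 10 μM, propofol is threefold below your threshold, so there is no junction loosening to wear off. Could the Intralipid lower resistance by itself, given that the controls lack it? A 1% propofol stock is about 56 mM, so you are diluting it roughly 5,600-fold, leaving about 0.002% lipid, or 18 μg/mL. That is far below ordinary plasma triglyceride levels and very unlikely to disturb junctions in 3 hours. Both groups also share any brief dip from the medium change and any drift as the monolayers age. The 10 μM and control traces should therefore overlap throughout the 96 hours, within the usual variation between inserts and differentiations.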